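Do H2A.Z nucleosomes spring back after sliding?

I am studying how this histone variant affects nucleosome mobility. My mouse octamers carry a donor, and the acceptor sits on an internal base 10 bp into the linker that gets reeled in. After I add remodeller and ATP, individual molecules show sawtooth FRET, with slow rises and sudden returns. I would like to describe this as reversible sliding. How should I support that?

Compare your construct with unlabelled and exit-labelled nucleosomes in matched native-gel sliding reactions, scoring product intensity over total nucleosome intensity. An internal dye entering the core can hinder remodelling, so if yours shifts less, the sawteeth may be failed attempts caused by the label.

Also image with enzyme but no ATP, and with a non-hydrolysable analogue. Binding can give around half the climb and returns just as often, so only the excess indicates motor activity. Reports of obstruction are limited and inconsistent, so let your own gel decide.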